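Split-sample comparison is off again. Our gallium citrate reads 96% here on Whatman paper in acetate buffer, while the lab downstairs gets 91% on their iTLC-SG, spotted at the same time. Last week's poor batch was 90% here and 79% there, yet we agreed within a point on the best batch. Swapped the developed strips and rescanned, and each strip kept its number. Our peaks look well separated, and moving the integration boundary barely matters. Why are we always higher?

My best bet is that your paper system carries some unlabelled gallium along with the citrate. On Whatman paper in acetate buffer, free gallium can split, with part staying near the origin and part, probably an acetate complex, hiding under a perfectly clean product peak. No integration boundary can separate that part from the product. Your impurity figures are 4% against 9% and 10% against 21%, so you see about half of what they see, which would also explain agreement when there is little to find. The strip swap rules out the scanners. The splitting doesn't happen in every lab, so check it with your own materials.

The next possibility is that their system creates impurity. Gallium citrate is labile, and silica can pull gallium out of it during the run, especially in batches with marginal citrate or pH. Less likely, they dry their spots longer and encourage hydrolysis at the origin, which developing immediately in both labs would fix.

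The quickest test is plain generator eluate on both systems, alongside a blank preparation without citrate, brought to the product's pH. Spot the blank straight away and again after 15 minutes, since hydrolysed gallium changes as it ages. Nearly everything should stay near the origin, and substantial activity at your product position shows that your method can overestimate purity. Don't simply spike eluate into product, because the spare citrate will complex it.

If the controls behave, run a poor batch on both supports in both labs' mobile phases, with one person spotting, to see whether the gap follows the support or the buffer. You can also develop a square of iTLC-SG, turn it 90 degrees and develop it again. If the product spot leaves fresh activity behind, the procedure is generating impurity.

Should your paper fail either control, check the buffer's pH and switch to iTLC-SG, provided it passes. With 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water, expect free gallium near Rf 0.1 and product near 0.9. If things remain unclear, estimate colloid from the origin activity on a second iTLC-SG strip run in acid-citrate-dextrose solution A, or independently from activity retained on a rinsed centrifugal ultrafilter. Until then, use the lower result for batch decisions.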